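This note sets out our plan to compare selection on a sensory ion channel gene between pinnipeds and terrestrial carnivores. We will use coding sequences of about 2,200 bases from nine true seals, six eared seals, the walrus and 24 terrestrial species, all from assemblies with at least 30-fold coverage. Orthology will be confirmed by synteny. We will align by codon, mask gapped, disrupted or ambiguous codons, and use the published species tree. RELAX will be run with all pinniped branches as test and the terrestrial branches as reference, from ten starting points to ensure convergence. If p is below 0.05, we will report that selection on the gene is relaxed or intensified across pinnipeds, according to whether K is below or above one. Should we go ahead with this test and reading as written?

Let's start with whether the inputs could mislead us. Synteny deals with paralogues, 30-fold coverage and codon masking should limit false substitutions, and ten starts give reasonable protection against a poor optimum. Some gene tree discordance is possible, but it is unlikely to move branches between groups this well separated. Limited power would mainly affect a negative result, from which we aren't claiming anything.

Would a significant K mean a change across pinnipeds, though? We are fitting one K to true seals, eared seals and the walrus together. If selection had relaxed strongly in the nine true seals and stayed unchanged elsewhere, the pooled K could still fall well below one with a small p. Opposite shifts could also cancel. Nothing in our design checks that the families agree, and a shared aquatic ancestry doesn't guarantee it, since they differ in diving, feeding and thermal habitat.

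Masking could hide the clue to such a split. Frameshifts and premature stops must come out for a codon model, but if they are real, a dead gene then enters the analysis looking intact. A few lineages evolving neutrally could pull K down while the others retain a fully constrained channel. We don't know that this has happened, but sensory genes are prone to loss in marine mammals, and good coverage makes a disruption harder to dismiss as error.

So we should run the test, but change the reading, with two precautions. First, we should refit with each family as the test set against the same terrestrial reference, leaving the other pinniped branches unclassified. We would compare K estimates and their intervals rather than just p values, expecting the lone walrus branch to say little. Second, we should record stops and frameshifts by species before masking, and confirm them in the raw reads.

I expect the pooled fit to be technically sound, but I'm unsure that the families will agree. We say “across pinnipeds” only if they support the same shift and it isn't attributable to a few broken copies. Otherwise, we name the lineages that carry the signal.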